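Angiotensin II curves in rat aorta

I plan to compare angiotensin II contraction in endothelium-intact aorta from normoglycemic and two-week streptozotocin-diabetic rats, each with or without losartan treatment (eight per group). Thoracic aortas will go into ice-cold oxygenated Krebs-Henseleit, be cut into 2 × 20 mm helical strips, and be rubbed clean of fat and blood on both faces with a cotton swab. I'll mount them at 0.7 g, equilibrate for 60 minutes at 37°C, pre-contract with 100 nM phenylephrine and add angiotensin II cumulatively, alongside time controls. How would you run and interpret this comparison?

At face value, greater angiotensin II contraction in diabetic strips, reduced by losartan, would suggest that treatment corrects hyper-reactivity in an intact vessel, perhaps by preserving endothelial nitric oxide.

That reading requires a surviving endothelium. Cutting and mounting cause some patchy injury, but the decisive step is swabbing both faces. One face of a helical strip is the lumen, and rubbing it with cotton is a standard way to remove endothelium. All four groups will be largely denuded. Sharing the damage does not rescue the comparison, because any endothelial difference caused by diabetes or losartan is erased, and time controls cannot reveal this.

I would trim fat from the outside only, rinse blood away gently and never touch the lumen, preferably using 3–4 mm rings. Confirm function with 1 µM acetylcholine after phenylephrine, expecting roughly 60–80% relaxation in healthy controls. Record this in diabetic vessels without applying the same exclusion threshold, since impairment may be real. Include a deliberately denuded ring from each rat, run one angiotensin II curve per ring because of tachyphylaxis, and express tension above the phenylephrine plateau relative to a KCl response. Analyse diabetes, treatment and their interaction with the rat as the unit.

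As written, expect little or no acetylcholine relaxation and curves that describe denuded smooth muscle. The endothelium-intact comparison holds only once the luminal swabbing is dropped.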